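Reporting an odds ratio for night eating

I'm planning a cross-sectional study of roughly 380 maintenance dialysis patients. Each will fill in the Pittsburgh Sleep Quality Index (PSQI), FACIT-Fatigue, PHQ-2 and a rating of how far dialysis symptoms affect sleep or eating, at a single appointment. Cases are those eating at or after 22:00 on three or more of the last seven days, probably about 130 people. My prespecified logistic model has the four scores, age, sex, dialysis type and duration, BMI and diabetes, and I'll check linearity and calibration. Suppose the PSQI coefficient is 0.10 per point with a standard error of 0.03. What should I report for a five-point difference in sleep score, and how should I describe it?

Logistic coefficients scale on the log-odds scale, so five points gives 5 × 0.10 = 0.50, with a standard error of 0.15. The 95% limits are 0.50 ± 0.294, and exponentiating gives an odds ratio of 1.65, with limits of 1.23 and 2.21.

Sleep, fatigue, mood and symptom scores will be correlated, which might raise doubts about separating their contributions. That overlap acts by enlarging the standard error, so it is already included in your 0.03, and the estimate is still more than three standard errors from zero. About 130 cases is also adequate for a prespecified model of this size.

Higher PSQI scores mean worse sleep. Because night eating is common here and everything is measured at one visit, describe the result as an association in odds. You could write: "A five-point higher PSQI score was associated with 65% higher odds of eating at or after 22:00 on at least three of the previous seven days (adjusted odds ratio 1.65, 95% CI 1.23 to 2.21), controlling for fatigue, depressive symptoms, dialysis symptom burden, age, sex, dialysis type and duration, BMI and diabetes."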